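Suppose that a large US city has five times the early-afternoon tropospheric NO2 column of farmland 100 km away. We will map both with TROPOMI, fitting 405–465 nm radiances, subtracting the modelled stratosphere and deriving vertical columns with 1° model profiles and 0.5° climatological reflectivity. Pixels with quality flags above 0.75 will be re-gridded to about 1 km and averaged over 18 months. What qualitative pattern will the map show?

Let's follow the signal through each step and ask what else that step puts on the map. The spectral fit measures NO2 absorption along the light path, so the urban excess is present before any model is applied. We then subtract the stratosphere, which varies little over 100 km. A small error there shifts both places similarly, affecting the ratio because the rural column is low, but hardly touching their difference.

Next come the profiles and reflectivity, which set the assumed sensitivity to NO2. Could their coarse grids paint the pattern themselves? A 1° profile blends city and countryside, placing too little urban NO2 near the ground, where the instrument is least sensitive. That usually makes the city read low and can make nearby farmland read somewhat high. The 0.5° reflectivity misses bright roofs and dark vegetation, causing local errors of either sign that averaging will not remove. These errors are roughly tens of percent, whereas erasing or inventing our contrast would take a differential error of about fivefold. They could distort subtle features, especially near sharp changes in surface brightness, but not the main hotspot.

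Finally, the quality filter removes cloudy and snowy scenes as well as poor fits, so our average represents mostly clear early afternoons. That changes the seasonal weighting, but both places experience broadly similar weather. Re-gridding to 1 km takes advantage of the shifting pixel positions, although each footprint is still several kilometres across, so narrow sources remain blurred.

We should see a clear, smooth NO2 maximum over the city, declining through the suburbs to a low background over the farmland, perhaps stretched along the prevailing wind and with secondary peaks at large industrial sources. The mapped contrast will probably be somewhat less than fivefold, and individual streets will not be resolved, but the pattern will reflect a real difference in pollution.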